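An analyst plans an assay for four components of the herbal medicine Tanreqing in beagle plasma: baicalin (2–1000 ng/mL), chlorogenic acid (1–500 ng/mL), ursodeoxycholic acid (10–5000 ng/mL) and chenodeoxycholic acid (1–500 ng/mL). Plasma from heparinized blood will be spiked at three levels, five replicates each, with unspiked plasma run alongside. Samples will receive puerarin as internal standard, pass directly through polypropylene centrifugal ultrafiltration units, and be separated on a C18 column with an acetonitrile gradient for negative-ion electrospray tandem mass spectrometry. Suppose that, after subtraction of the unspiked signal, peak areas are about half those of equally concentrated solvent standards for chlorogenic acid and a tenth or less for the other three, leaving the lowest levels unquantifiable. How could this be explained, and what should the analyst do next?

Low areas relative to solvent standards mean either that analyte was lost during preparation or that its ionisation was suppressed. The pattern here points to loss. An ultrafiltration membrane retains plasma proteins together with everything bound to them, and nothing in this procedure releases bound analyte first. Baicalin and the two bile acids bind extensively to albumin, roughly 90% or more, so only a small free fraction reaches the filtrate. The more polar chlorogenic acid binds less, consistent with about half passing through. Puerarin cannot correct for this because its binding differs from theirs.

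Adsorption to the device and ion suppression could contribute, and both are easily checked. Filtering a protein-free standard reveals adsorption, while comparing blank filtrate spiked after filtration with a solvent standard reveals suppression. If both give nearly full signal, the loss lies with the retained protein.

The most likely explanation is therefore that the method measures unbound rather than total concentration. The analyst should replace direct ultrafiltration with protein precipitation, for example with three volumes of methanol or methanol/acetonitrile containing a little formic acid, which denatures albumin and releases the analytes. Recovery, matrix effect and the lower quantification limits should then be reassessed using plasma-based calibrators, with correction for endogenous bile acids.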